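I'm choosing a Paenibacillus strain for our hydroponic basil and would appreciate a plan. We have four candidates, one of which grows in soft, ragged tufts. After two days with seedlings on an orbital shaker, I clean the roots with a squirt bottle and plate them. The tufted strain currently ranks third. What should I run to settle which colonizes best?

Replace the squirt bottle with two slow dips, and leave clinging tufts in place. Aggregating strains can form thick biofilms that shear off, so thorough cleaning may hide your best colonizer. This is known from one Bacillus lineage, so photograph your roots before and after dipping to check.

Besides counting directly, transfer at least six colonized seedlings per strain into fresh medium, each beside a sterile seedling. Shake gently for 48 hours, then count bacteria on the recipient roots. Prefer that ranking if the two disagree and dipping removes much biomass.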